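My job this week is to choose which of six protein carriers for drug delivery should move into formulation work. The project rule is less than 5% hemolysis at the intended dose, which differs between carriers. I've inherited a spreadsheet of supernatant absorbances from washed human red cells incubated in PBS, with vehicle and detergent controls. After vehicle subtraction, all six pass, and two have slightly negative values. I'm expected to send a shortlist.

Passing all six could send a hemolytic carrier into months of development. The vehicle wells lacked protein, which leaves washed cells prone to lysis, whereas every carrier well held protein that might stabilize them. The spreadsheet may be subtracting background that those wells never had. The negative values hint at just that.

Could it change my shortlist? The underestimate is roughly the gap between vehicle and an inert protein, divided by the full-lysis signal. A few percentage points would matter at our cutoff, and I can't recover that gap from this sheet.

I'll request a new plate with bovine serum albumin (BSA) in vehicle at each carrier's molarity, plus mass matches where sizes are far apart. It also needs the carriers, vehicle, detergent and time-zero samples. I'll apply our rule to 100 × (carrier − BSA) / (detergent − BSA), using absorbances and listing vehicle separately.

A narrow failure gets a dose series and a second inert protein before I reject it, since weaker protection than albumin could look like activity. The shortlist waits for that plate.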